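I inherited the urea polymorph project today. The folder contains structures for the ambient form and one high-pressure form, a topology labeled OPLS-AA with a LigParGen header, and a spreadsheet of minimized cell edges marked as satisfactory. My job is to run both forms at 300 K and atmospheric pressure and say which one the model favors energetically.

That header matters more than the label. The server derives fresh charges, while ordinary OPLS-AA looks them up by atom type, so I should treat these as two models. For urea, I expect something worse than a reversed ranking: the server's version will probably turn the ambient form amorphous. I would then be comparing a glassy solid with some other crystal and calling the gap a polymorph energy.

The spreadsheet cannot reassure me, because minimization involves no thermal motion. Nor can the sublimation enthalpy, which a tightly bound jumble can match.

I'll put both charge sets side by side, then give each model at least 10 ns at constant temperature and pressure, using roughly 5 × 5 × 5 cells and independent axis scaling. I'll do that from both starting forms. Before assigning any energy to a polymorph, I'll watch the trajectory and decide whether it shows the original packing, another crystal, or immobile disorder.

If only the generated model collapses, I'll drop it. I'll call its stronger charges the likely explanation, since proving that would require changing them alone.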